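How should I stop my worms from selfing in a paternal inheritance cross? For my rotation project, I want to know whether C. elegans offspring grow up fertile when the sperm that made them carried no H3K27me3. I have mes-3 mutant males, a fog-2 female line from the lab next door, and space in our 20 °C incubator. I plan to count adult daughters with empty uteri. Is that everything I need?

Most people would reach for fog-2 at 20 °C, but that risks a false negative. The sterility reportedly requires mothers that are both mes-3/+ and homozygous for fem-2(ts). The feminizing mutation is part of the sensitization, so you cannot swap it freely.

Take both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C. Move L4 hermaphrodites to 24 °C, pick their GFP-positive feminized daughters as mothers, and confirm that these produce no self-progeny. Raise fathers at 15 °C. GFP-negative sons of heterozygous mothers supply unmarked sperm, and their GFP-positive brothers supply marked sperm. Mate and rear the offspring at 15 °C. Score adult hermaphrodites in at least three independent experiments, comparing sperm types within each offspring genotype.

Expect few sterile controls, but mostly sterile offspring from unmarked sperm, even among heterozygotes. Fertile offspring from fog-2 mothers would therefore be poor evidence of zygotic rescue.

The background requirement is thinly documented, and 15 °C is simply known to work. To try fog-2, run this cross alongside it and change one factor at a time.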